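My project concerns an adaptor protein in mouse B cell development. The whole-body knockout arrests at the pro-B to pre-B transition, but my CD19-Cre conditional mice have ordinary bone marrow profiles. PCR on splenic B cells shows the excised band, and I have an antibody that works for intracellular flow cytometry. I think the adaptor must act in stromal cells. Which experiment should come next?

Most people would order a stromal Cre line, but your result does not yet point there. CD19-Cre deletion is often incomplete in early marrow B cells and increases as they mature. Splenic cells may have lost the gene long after passing the checkpoint with adaptor still present.

First, sort pro-B, pre-B, immature and mature B cells and quantify the intact allele in each. Then stain for the adaptor, using knockout cells to set background, and genotype bright and dim fractions to identify the deleted cells. Their remaining protein is (deleted signal − background) / (control signal at the same stage − background). Also follow the deleted fraction across the checkpoint, since a dip suggests that escapees are preferentially getting through.

If most pro-B cells still contain adaptor, normal marrow is compatible with a requirement inside B cells. Switch to the earlier Mb1-Cre and validate it in the same way. If the protein is already gone, an outside source becomes more plausible. Reciprocal and mixed marrow chimeras can then locate the requirement, which the whole-body knockout alone cannot do.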